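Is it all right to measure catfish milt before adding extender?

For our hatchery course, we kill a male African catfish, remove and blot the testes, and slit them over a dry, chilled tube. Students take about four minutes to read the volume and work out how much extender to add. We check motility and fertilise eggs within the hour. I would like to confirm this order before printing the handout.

Urine in stripped milt can activate fish sperm prematurely, which makes any wait before dilution costly. Where it cannot be kept out, as when stripping Senegalese sole, you collect directly into a syringe containing extender.

Your milt comes from excised, blotted testes and never encounters urine, so the sperm remain inactive while the students do their sums. Print the handout as it is: collect dry, read the volume, add extender and check motility. Just keep the tube cold and away from water until fertilisation.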